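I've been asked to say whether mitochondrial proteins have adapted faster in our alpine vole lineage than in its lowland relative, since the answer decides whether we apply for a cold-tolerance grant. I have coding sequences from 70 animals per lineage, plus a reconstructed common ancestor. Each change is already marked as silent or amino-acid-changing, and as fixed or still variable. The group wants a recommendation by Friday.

The comparison rests on two adaptive counts, each a = kA − kS × PA/(PS + 1), with k for fixations, P for polymorphisms, A for non-synonymous and S for synonymous.

I'd normally count polymorphisms at 15–75% derived frequency. But these genomes don't recombine, so sweeps can fix mildly harmful passengers. Variants above 75% record that leakage. If I drop them, the lineage with more passengers could look better adapted.

So I'll diagnose each lineage using low (<15%), medium (15–75%) and high (>75%, unfixed) classes. I need R = PA/(PS + 1), and W, the class mean of i × (variants carried by i animals), zeros included.

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

I'll bootstrap whole sequences. Clearly positive D1 with a positive 15–75% estimate means keeping everything unfixed from 15% up. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so 15–75% stays. Strongly negative D2 without positive D3 indicates background selection, where both windows can badly undercount.

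I'll show both windows and flag any reversal in the ranking.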